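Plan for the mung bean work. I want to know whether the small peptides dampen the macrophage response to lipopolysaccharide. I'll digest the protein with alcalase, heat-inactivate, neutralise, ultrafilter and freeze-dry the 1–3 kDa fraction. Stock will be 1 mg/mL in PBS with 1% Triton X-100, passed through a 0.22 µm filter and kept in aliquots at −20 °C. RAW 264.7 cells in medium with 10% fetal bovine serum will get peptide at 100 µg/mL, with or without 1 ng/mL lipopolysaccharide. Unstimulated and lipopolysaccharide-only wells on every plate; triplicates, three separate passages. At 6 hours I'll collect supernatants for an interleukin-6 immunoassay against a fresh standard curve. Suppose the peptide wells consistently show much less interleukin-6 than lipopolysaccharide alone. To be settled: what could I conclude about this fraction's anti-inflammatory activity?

The dilution needs checking first. Going from 1 mg/mL to 100 µg/mL is only tenfold, so every peptide well will contain 0.1% Triton X-100. That is about 1.6 mM, several times the critical micelle concentration of roughly 0.25 mM, and a concentration routinely used to permeabilise or lyse cells. The serum will bind some detergent, but 10% serum will not protect against that much. Filtering and freezing will not remove it.

The macrophages will therefore lyse within minutes, well before they can make much interleukin-6, which has to be newly transcribed and translated after stimulation. The lipopolysaccharide-only wells get no detergent and will respond normally. I would see a large, reproducible drop whether the peptides were active or inert, and three passages would simply repeat the artefact. The peptide-only wells would not expose it, since dead cells and resting cells both give very little interleukin-6.

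Alcalase peptides of 1–3 kDa recovered from an aqueous filtrate should dissolve at 1 mg/mL without detergent. I'll make the stock in endotoxin-free PBS or medium and add the same volume of vehicle to the control wells. Just adding Triton to the controls would kill those cells too and leave nothing to compare. I'll also inspect the cells and measure viability at 6 hours in the same treatment conditions. If any Triton stock has already been used, a well given lipopolysaccharide plus that vehicle alone should show the same loss of signal.

A dose-dependent fall in interleukin-6 with detergent-free peptide and healthy cells would support the claim that the fraction dampens this response. As the plan stands, I could conclude nothing about anti-inflammatory activity, because detergent killing is enough to explain the result. The stock has to be made without Triton.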